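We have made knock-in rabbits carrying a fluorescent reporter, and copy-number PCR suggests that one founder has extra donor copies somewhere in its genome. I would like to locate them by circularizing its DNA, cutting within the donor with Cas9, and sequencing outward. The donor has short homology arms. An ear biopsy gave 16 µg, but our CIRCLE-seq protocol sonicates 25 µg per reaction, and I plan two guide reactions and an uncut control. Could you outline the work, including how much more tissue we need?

Decide about tissue after trying enzymatic fragmentation. Your protocol implies 75 µg because it expects only 1% of sonicated DNA to become circles. Fragmenting with enzymes can raise that to several percent, and about 5% would cover your experiment. The supporting evidence is slim and may not carry over to your rabbit samples, so make one batch first.

1. Extract spare rabbit DNA by the same procedure and run a brief time course with a fragmentation kit such as KAPA HyperPlus. Find the time that produces fragments averaging 300 bp. Keep all samples free of EDTA, which inhibits the reaction.
2. Digest 3.5–4 µg of founder DNA under those conditions.
3. Perform end repair and A-tailing, then attach the uracil-containing stem-loop adapter. Use lambda exonuclease and exonuclease I to destroy anything not sealed at both ends.
4. Apply USER enzyme and polynucleotide kinase, ligate into circles at 5 ng/µL, and finish with Plasmid-Safe DNase.
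5. Quantify the circles and divide by the input mass. Your total DNA requirement is 750 ng divided by this recovery. If it is within 16 µg, process the rest without another biopsy.
6. Choose a guide near each end of the donor. For each, incubate 250 ng of circles in 100 µL with 90 nM guide and 90 nM Cas9. Build and sequence libraries from both reactions and the control.
7. Map the donor's flanking sequences to the rabbit genome, using the intended knock-in as a positive control. Examine strange junctions, as enzymatic fragmentation links nearby opposite-strand sequences in a small share of molecules.
8. Test every proposed insertion by junction PCR, and be prepared for most to fail confirmation.

Your short homology arms help, since long ones can keep short reads from reaching informative sequence. Insertions in repeats may still be unmappable, and copies lacking the guide sites will be missed, so an empty list cannot exclude extra insertions.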